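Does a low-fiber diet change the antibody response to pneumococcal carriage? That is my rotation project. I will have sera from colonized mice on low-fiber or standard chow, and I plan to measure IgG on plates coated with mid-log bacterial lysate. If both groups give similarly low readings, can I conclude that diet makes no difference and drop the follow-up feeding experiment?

**Best answer:** Not from that plate alone. Colonized mice generally give weak signals on mid-log broth lysate. The same sera react more strongly with an equal amount of biofilm lysate, as long as it comes from a good biofilm former. Your protein assay won't protect you, because equal total protein doesn't mean equal amounts of each antigen.

Make a second coating. If crystal violet shows that your strain makes little biofilm, include TIGR4. Dilute a culture 1:100 into Todd-Hewitt broth with yeast extract in a polystyrene dish, and incubate for 24 hours at 37°C in 5% CO₂. Wash twice, collect the attached cells and lyse them with detergent exactly as you do the broth cells. Coat each lysate separately at 2 µg/mL, then run both diet groups on the same coatings at 1:1,000.

The evidence that broth lysate hides differences between mouse groups is thin, so your diets may still look alike. Run both coatings, report both, and make the call on the feeding experiment with those numbers in hand.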